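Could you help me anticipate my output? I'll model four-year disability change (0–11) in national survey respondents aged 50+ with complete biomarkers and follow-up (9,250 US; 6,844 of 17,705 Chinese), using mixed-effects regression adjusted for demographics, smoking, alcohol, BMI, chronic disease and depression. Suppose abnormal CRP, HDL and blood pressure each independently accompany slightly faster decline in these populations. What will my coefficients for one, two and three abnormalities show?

If each abnormality independently accompanies slightly faster decline, their contributions should accumulate as the count rises. In your model, this will appear in the count-by-time terms, while the count main effects describe baseline differences.

You retain only about 39% of the Chinese sample, so could exclusion distort that pattern? Those included may well be healthier, but that alone shifts decline in the reference group and the abnormal groups together. To erase or reverse the gradient, inclusion would have to depend strongly on the combination of biomarker status and later decline, beyond the age, disease, depression and other factors you adjust for. Nothing here suggests that. Losing the frailest respondents would more plausibly shrink the estimates somewhat while preserving their direction.

Expect small positive coefficients relative to no abnormalities, lowest for one, larger for two and largest for three, probably fractions of a point on your 0–11 scale over four years. The three-abnormality group will probably be smallest and have the widest interval, but the overall pattern should be a graded increase in disability gain.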